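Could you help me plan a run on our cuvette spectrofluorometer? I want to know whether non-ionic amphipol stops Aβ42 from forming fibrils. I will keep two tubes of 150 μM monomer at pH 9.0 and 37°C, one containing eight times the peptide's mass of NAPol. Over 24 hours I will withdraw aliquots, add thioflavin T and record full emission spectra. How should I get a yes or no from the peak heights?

Most people would subtract a blank and take a tiny peak to mean no fibrils. That fails for this mixture, which fluoresces weakly at 24 hours despite showing abundant fibrils by electron microscopy. A spectrofluorometer relies on the same dye as a plate reader, so full spectra will not settle your question.

Record them, but save material from both tubes at the end for negative staining. Dilute it to 15 μM and leave 5 μL on a glow-discharged carbon grid for a minute, followed by a minute in 0.75% uranyl formate. Search several fields per tube, using the polymer-free one as your positive control. Fibrils on the NAPol grid mean that your answer is no.

Whether the polymer obstructs the dye or truly reduces fibril mass is unsettled, and a crowded grid cannot tell you. To claim partial inhibition, you would need a dye-free measurement. You could try pelleting with HPLC, an unvalidated option here, after checking that fibrils sediment in NAPol and monomer does not. Book the microscope, and base your yes or no on the images.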